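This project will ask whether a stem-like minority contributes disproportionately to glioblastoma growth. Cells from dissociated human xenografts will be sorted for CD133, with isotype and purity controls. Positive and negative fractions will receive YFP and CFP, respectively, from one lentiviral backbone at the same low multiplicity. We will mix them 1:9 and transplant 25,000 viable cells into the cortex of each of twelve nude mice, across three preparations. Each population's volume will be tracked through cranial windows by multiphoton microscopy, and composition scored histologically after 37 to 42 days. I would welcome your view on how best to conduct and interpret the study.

Integrated lentiviral labels pass to daughter cells, so colour records which fraction a cell descended from even if its CD133 expression later changes. Mixing the fractions also gives them the same host, injection and surroundings. If they contribute equally per cell, the tumour should stay about 10% yellow.

Cyan emission is attenuated more than yellow in deep tissue, which could flatter the CD133-positive population during live imaging. However, turning a true 1:9 ratio into even 1:1 would require missing about eight of every nine cyan cells, and the endpoint is scored in sections, where depth matters little. It would not explain a large enrichment.

The design is sound as proposed. Record the starting ratio for each preparation, plot both volumes over time, and compare the final yellow fraction with the input, treating mice as replicates grouped within preparations. A consistent rise well above 10% would show that the CD133-positive minority and its descendants contribute disproportionately to growth in this model, while a share near 10% would argue against it.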